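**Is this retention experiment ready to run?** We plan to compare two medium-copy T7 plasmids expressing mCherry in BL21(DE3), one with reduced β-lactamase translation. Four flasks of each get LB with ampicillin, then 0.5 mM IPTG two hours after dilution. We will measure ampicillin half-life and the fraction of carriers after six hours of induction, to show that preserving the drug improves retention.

**Best answer:** Your two groups differ in the proposed cause, but they also differ in whatever else the modification does. Two outcomes of one intervention can rise together without either producing the other, and replication merely makes that association more precise.

Making less β-lactamase both spares ampicillin and relieves cells of some work. Every flask contains drug, so you would assign any benefit of that relief to selection. In this kind of culture, the retention gain can be essentially the same with no ampicillin at all. Even with a weakened marker, inhibition may end about three hours after dilution, leaving most of your production period unselected.

The plan needs an antibiotic-free control before it can support your claim. Run each plasmid with and without ampicillin, induced and uninduced, making eight conditions. Sample at induction, every two hours and overnight. Divide colonies on selective agar by those on plain agar, checking that the selective dose kills the host and lets carriers plate fully. The weakened marker may need 20 µg/mL, since 100 can kill carriers.

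Then subtract original retention from new retention, separately with and without drug. A smaller gain without it supports a role for selection. If the gains are similar, report the improvement as independent of selection, with lower burden the probable but unproven cause.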